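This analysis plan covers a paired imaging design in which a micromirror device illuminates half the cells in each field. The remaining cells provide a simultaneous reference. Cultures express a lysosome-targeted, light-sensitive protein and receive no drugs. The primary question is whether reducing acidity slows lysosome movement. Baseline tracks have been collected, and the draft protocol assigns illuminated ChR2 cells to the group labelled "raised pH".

That assignment will be replaced. Although permeable to protons, ChR2 lowers lysosomal pH when V-ATPase is active, raising it only once the pump is inhibited. The draft could therefore invert our conclusion.

The raised-pH group will instead express lysosomal NpHR3.0, a chloride pump, stimulated at 594 nm. Before analysing movement, we will require lysosomal pHluorin F/F0 (background-subtracted fluorescence over its prestimulation value) to rise within three minutes while illuminated opsin-free controls remain flat. This check is mandatory because the expected directions have been established in only one cell line.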